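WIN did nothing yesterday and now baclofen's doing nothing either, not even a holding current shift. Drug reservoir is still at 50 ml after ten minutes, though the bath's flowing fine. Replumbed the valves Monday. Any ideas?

Your drugs almost certainly aren't reaching the bath. At 2 ml/min, that reservoir should have lost 20 ml in ten minutes, so the chamber is probably still running on control ACSF. Monday's replumbing would explain both failures.

My first bet is a stopcock turned the wrong way or lines swapped between valve channels. Next is an airlock, followed by tubing that is kinked or stuck shut in a pinch valve. Also check that the reservoir is vented and high enough to drain.

With no slice in, select the drug channel and clamp the control line. If the bath flow stops, the drug path is closed or blocked. Disconnect it at the manifold and work upstream until you find flow, then correct the routing or prime it with a syringe. If flow continues, see which reservoir is falling. Finally, run food dye through each channel, timing its arrival and checking that the control line shuts off, then rinse well.

If you need to record today, bypass the valves and move the working inlet between bottles. Try 10 µM baclofen first, since it acts within minutes and washes out, whereas WIN lingers. There's no reason to remake stocks yet. Mark all drug runs since Monday as unconfirmed delivery, and use fresh slices when you repeat them.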